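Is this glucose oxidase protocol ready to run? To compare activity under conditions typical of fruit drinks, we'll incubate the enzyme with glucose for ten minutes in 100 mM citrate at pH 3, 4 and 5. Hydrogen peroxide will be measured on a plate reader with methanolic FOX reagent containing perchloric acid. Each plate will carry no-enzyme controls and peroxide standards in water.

Best answer: Not quite, because samples in three different media will be judged against standards in a fourth. Whenever the medium alters an indicator's response, a shared scale mixes that effect into the comparison.

With cumene hydroperoxide and reagent containing 440 mM perchloric acid, FOX sensitivity in citrate rises by about a quarter between pH 3 and 5, even though the reagent is overwhelmingly acidic. The reason is unknown, and for hydrogen peroxide it is only a suspicion. If it carries over, you will overrate the enzyme at pH 5 relative to pH 3. No-enzyme controls correct the background and leave this error intact.

Since buffer and pH can change the FOX slope, put a hydrogen peroxide series and blank in each citrate buffer, using the reaction batches at 100 mM. Fit each linear region separately, which will show whether the slopes differ, and convert every control-subtracted reading with its own slope before comparing activities.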